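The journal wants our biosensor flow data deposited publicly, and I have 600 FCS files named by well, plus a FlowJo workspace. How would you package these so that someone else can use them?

I would deposit the untouched FCS files, a sample sheet, the workspace and a README on Zenodo, which gives you a DOI. Use FlowRepository instead if the journal prefers it and it is accepting submissions.

Keep the filenames, since renaming can break the workspace links, and zip them with one folder per plate. The sample sheet matters most. Make it a CSV with one row per file, giving path, date, plate, well, strain, inducer, concentration with units, time, replicate, control type and figure panel. Exporting keywords from FlowJo and joining them to your plate maps saves typing.

In the README, follow the MIFlowCyt checklist, covering the instrument, lasers, filters, channel identities, compensation and FlowJo version. Include any control and bead files. For people without FlowJo, add a PDF of the gating and a CSV of the counts and statistics behind each figure.

Before uploading, have a colleague unzip it on another computer and reproduce one panel. If the workspace loses its files, save it as an ACS archive, which bundles them together. Choose a CC0 or CC BY licence, and reserve the DOI now for your data availability statement.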